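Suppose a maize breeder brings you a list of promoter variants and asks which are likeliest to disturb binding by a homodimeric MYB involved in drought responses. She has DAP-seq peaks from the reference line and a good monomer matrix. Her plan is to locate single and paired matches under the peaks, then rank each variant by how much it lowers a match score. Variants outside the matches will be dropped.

Think about a variant just beside one of those single matches. She would discard it, yet it might lie under the second subunit. When two half-sites are within about one base pair of each other, one can take on quite different base preferences. A search for two consensus copies then sees a lone monomer, even if this is the most frequent dimeric site in her peaks.

Her ranking therefore has to wait for a model of the entire site. She should run high-throughput SELEX with full-length protein and long random inserts, and build matrices from enriched seeds and their single-mismatch neighbors, letting each half be whatever the data show.

How does she know that a strange half matters? She first checks enrichment in real over shuffled peaks. Then she changes that half's informative bases in the matrix and scans again. Matches should drop severalfold, or the familiar half may be doing all the work. Now she can score both alleles with the validated dimer matrices alongside the monomer.

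Few drastic cases are well established, and paralogs can differ, so she must check her own protein.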